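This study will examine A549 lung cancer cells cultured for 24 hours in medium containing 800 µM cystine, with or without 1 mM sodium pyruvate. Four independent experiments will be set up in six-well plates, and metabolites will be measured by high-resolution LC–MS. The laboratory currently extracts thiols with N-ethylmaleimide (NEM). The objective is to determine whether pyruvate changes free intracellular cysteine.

**Endpoints.** The primary endpoints will be 1DC and 3GC, cysteine's irreversible conjugates with triose phosphates, in NEM-free extracts. Cys–NEM will represent only total available cysteine, because even mild capping recovers cysteine from its pyruvate adduct, 2MTDC, and can conceal a fall in the free pool.

**Standards.** Labelled cysteine (2.5 mM) will react separately with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate (1 mM) for one hour at 37°C. Ten volumes of NEM solvent (80% methanol, 0.5 mM NEM, 2 mM ammonium formate, pH 7) will quench each reaction.

**Harvest.** Each condition will have separate wells for cell volume and both extractions. After two ice-cold saline washes on ice, cells will be scraped into 500 µL of either plain 80% methanol or NEM solvent. Following centrifugation (17,000 × g, five minutes, 4°C), 350 µL will be vacuum-dried, taken up in 40 µL of 80% methanol per µL of cell volume, vortexed and recentrifuged. Standards will be added equally, except to an aliquot kept free of their NEM for 2MTDC.

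**Acquisition.** Alkaline ZIC-pHILIC runs will record the conjugates ([M−H]⁻ 192.0336, with 1DC slightly earlier), 2MTDC ([M−H]⁻ 190.0180) and Cys–NEM ([M+H]⁺ 247.0747). Retention and fragmentation must match the standards, as carboxyethylcysteine has the same mass.

**Analysis.** Within each experiment, fold change will equal the conjugate-to-standard area ratio with pyruvate divided by that without. We will infer sequestration if both conjugates decrease, 2MTDC increases and Cys–NEM is undiminished.

**Controls.** The conjugates must rise across 50–800 µM cystine and fall with 0.5 µM erastin. We will assay cellular triose phosphates and conjugates in spent medium, and report the comparison as confounded if precursors or export shift.

**Limitations.** These cumulative surrogates cannot yield concentrations and may overlook brief changes. Their use with pyruvate has narrow support and has not been verified against directly measured free cysteine.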